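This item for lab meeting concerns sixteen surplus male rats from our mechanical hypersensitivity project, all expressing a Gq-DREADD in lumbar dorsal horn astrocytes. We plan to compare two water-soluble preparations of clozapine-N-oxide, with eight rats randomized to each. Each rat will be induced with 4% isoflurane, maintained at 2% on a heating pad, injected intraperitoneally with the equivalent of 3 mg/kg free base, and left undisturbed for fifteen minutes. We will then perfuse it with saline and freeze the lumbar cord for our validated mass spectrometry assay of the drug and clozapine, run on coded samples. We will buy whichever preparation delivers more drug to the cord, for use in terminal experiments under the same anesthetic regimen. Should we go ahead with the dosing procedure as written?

The main question is whether anything between the syringe and the assay could favor one preparation for a reason that would not apply in your later experiments.

Different salts contain different amounts of drug per milligram, but you are dosing by free-base equivalent. Either preparation might precipitate or absorb slowly in the peritoneum, but that is part of the performance you are buying. An occasional injection could enter gut or fat, although with randomization this should add scatter without systematically favoring either group.

Isoflurane can alter abdominal blood flow, metabolism and entry into the cord, and fifteen minutes may precede the peak concentration. The ranking therefore might not carry over to awake rats or much later times. However, you will use the winner under the same anesthetic regimen, so these are the relevant conditions, and the heating pad limits variation from cooling.

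Once absorbed, some clozapine-N-oxide becomes clozapine, which enters nervous tissue more readily and activates the receptor. Measuring only the parent could mislead you, but your assay measures both. Drug remaining in vessels could masquerade as cord delivery, which the saline perfusion addresses. Any washout should affect both groups alike, since the dissolved molecule is the same, and coding protects the analysis.

The animals themselves also deserve thought. Activating Gq signaling in dorsal horn astrocytes can produce hypersensitivity, which would be a welfare concern in conscious rats. Yours are anesthetized before dosing and remain so through terminal perfusion, so they have no waking period in which to experience it. Receptor binding or their previous use could influence tissue levels, but both groups are drawn at random from the same pool.

Yes, go ahead as written. I am confident that this is a fair comparison for your intended use. I expect similar cord levels from the two preparations, though I am less sure of that, and eight rats per group may not resolve a small difference.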